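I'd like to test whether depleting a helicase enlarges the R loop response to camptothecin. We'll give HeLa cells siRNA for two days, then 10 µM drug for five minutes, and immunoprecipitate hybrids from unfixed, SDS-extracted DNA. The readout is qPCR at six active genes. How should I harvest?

Your signal has to outlast a rough preparation, and whatever is poorly secured can vanish as though it never existed. Fish retinas processed for RNA labelling give low photoreceptor counts, probably because cells come away.

Your vulnerable material is the hybrids beside trapped topoisomerase I. SDS destroys the enzyme while the DNA is still cut, and those nicks probably allow unwinding. You would underestimate induction and might dismiss a helicase that matters.

So let the DNA reseal before lysing. Remove the drug, rinse with warm PBS, and give about 15 minutes in drug-free medium at 37°C before adding SDS/proteinase K. Use the same interval throughout, and check in parallel dishes that cleavage complexes return near baseline in both depleted and control cells.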